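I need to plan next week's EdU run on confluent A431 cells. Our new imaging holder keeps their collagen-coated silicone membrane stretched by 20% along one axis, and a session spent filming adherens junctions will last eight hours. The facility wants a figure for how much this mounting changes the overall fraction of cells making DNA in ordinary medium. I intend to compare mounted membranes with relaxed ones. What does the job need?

These are the conditions in which a flat result can mislead. A431 sheets can show no clear response to stretch alone, yet show a junction-dependent drop with focal adhesion kinase (FAK) inhibited, probably because stretch also activates FAK and so promotes growth. That finding varies between labs. If I were after the junctions' contribution, I would check it here with vehicle and inhibitor pairs, and knock down α-catenin under the same inhibition.

But the facility wants the overall change in ordinary medium. The junctions are merely what will be filmed. If two signals cancel during a session, that cancellation belongs in my figure, and if neither signal exists, the figure is equally valid. An inhibitor would give me a number for a condition they haven't asked about.

So I'll seed all the membranes from one suspension, let them reach confluence, and assign them at random to be mounted or left relaxed. Both sets will get the same medium, temperature and gas. Six hours after mounting, I'll add 10 µM EdU to both and leave the stretch on for the last two hours. I'll make sure the sheets are still attached, then fix them, develop the EdU signal and counterstain the nuclei.

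I'll choose fields by a fixed pattern and score them blind, using one threshold. For each membrane I'll divide positive nuclei by total nuclei, and then divide the mounted fraction by the relaxed fraction from the same day. Repeating this on separate days will give me a confidence interval. A ratio close to one with a narrow interval would mean that mounting has little net effect on DNA synthesis, which is how I would word it.

I'm booking the holder for the two-group comparison as planned.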